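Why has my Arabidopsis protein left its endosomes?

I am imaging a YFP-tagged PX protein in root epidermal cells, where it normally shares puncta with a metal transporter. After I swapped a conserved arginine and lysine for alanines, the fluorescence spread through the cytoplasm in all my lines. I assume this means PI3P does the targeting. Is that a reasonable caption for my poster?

For now, write "Targeting requires an intact PX domain." You may also have disrupted a protein interaction. The animal protein TKS5 shows how: its R42A mutant lacks detectable lipid binding yet mostly stays on endosomes with its partner MT1-MMP, whereas R93A still binds lipids but loses both partner and localisation.

Your residues may behave differently, so mutate them individually. Check each domain for lipid binding and co-immunoprecipitation with likely partners, starting with that transporter. Then compare endosomal intensity at similar expression. Credit lipids only if recruitment falls when lipid binding alone is lost.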